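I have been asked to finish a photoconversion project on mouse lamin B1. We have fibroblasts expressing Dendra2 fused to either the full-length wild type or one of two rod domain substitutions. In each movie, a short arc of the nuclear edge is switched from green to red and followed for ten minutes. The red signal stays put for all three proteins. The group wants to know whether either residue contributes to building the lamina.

The usual approach is to fit the loss of red signal and read a stable arc as assembled lamin, but farnesyl attachment to the membrane could also keep that arc in place. Photoconversion reports movement just as photobleaching does, so it inherits the same blind spot. The tidy rim is no second witness, because the anchor can produce that too.

I therefore need six constructs: our three, plus each with its CaaX cysteine replaced by serine to prevent farnesylation. Losing the anchor weakens rim targeting by itself, so I will judge unanchored mutants against unanchored wild type, in the same fibroblasts at similar brightness. I will convert rim, nucleoplasmic and cytoplasmic regions separately and compare like with like, using free Dendra2 as my mobility reference.

If a mutant disperses faster than wild type only when unanchored, I will suspect compensation and check assembly with purified protein. The evidence for masking is slight and comes from fly lamin, so I cannot assume it occurs here. Endogenous lamins could also cover a defect in either set.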